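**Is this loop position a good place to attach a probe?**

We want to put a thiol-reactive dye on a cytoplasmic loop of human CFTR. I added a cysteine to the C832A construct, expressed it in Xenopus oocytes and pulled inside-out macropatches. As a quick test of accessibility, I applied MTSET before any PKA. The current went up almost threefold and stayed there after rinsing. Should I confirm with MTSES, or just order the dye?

Calling that site labeled could mistake the parent's response for your cysteine's. MTSET can roughly double or triple C832A current by itself, phosphorylated or not, and persistence after rinsing does not distinguish the two. MTSES won't settle it, since 50 µM inhibits that background heavily and irreversibly.

Run plain C832A identically and compare leak-subtracted I(after MTSET)/I(before). Only a significant difference implicates your site. A match leaves accessibility unknown, because labeling can be silent. Other groups' results vary, so check the parent's responses in your oocytes before buying the dye.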